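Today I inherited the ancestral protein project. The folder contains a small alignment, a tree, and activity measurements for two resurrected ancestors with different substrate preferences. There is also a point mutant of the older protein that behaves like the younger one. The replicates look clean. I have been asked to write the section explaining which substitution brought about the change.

I nearly treated this substitution's date as an observation. With so few descendants, though, later parallel gains could masquerade as one ancient event, even if both ancestral activities are right. I need every usable homolog first, especially early branches within each lineage and close outgroups. Then I will rebuild the tree and ancestors, count the residue's origins, and test whichever changes now fall on the branch in the new older ancestor. Until placement and effect both hold, my draft will say "sufficient in this background, with timing dependent on sampling."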